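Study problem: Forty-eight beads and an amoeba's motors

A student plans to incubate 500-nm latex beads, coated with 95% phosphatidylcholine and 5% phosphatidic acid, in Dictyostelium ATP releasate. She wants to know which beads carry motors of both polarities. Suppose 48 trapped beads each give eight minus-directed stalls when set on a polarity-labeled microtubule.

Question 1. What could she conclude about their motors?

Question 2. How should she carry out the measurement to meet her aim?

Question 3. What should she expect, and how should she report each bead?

Answer 1. She could conclude that each bead has minus-directed activity, but not that it lacks plus-directed motors. These beads usually pull one way for a whole placement, even with their fluid coat, and many pull the opposite way after release and return to the same microtubule. Eight stalls in one placement count as a single trial.

One possible reason is that only a small patch of the bead reaches the microtubule. Another is that the first team to engage keeps its opponent out. She does not need to choose between them, because retesting works either way.

Answer 2. She should give each bead a fresh encounter with its track.

1. Wash the beads and use buffer without soluble motors, since beads might otherwise gain or lose motors between placements.
2. Record the stall direction on a polarity-labeled microtubule.
3. Lift the bead clear of the microtubule and coverslip.
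4. Turn the trap off briefly, keeping the bead in sight, and recapture it.
5. After a few seconds, place it on the same microtubule and record again.
6. Repeat the cycle for beads that have not reversed, tallying placements.

Answer 3. With Dictyostelium motors, one retest reveals the opposite activity in about a quarter of beads overall, so she should expect some of her 48 to pull toward the plus end. Those beads carried both types from the start.

The others may still carry both. Additional minus-only placements strengthen the evidence that plus-directed activity is absent, although she should not convert the count into an exact probability, because the independence of placements is untested.

She should retest all 48, report every bead that reverses as carrying both activities, and list each remaining bead as "only minus-directed activity observed," with its number of placements.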